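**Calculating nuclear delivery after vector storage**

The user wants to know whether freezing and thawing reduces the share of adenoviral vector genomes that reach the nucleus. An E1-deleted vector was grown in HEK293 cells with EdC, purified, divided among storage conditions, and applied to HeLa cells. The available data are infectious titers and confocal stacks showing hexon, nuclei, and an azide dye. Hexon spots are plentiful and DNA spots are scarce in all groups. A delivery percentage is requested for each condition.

**Origin of the signal.** A genome appears as a spot only if the producer cell built the analog into it before packaging. HEK293 and HER911 cells support vector replication without useful EdC labeling, so these particles are probably almost all unlabeled, whatever their titer. Scarce spots therefore say nothing about storage. Neither opening capsids nor improving the click reaction will rescue this batch.

**Remedy.** Relabel with 5-vinyl-2′-deoxyuridine (VdU) and detect with acridine orange–6-methyl-tetrazine (AO-6MT). Conventional tetrazine dyes are unsuitable because they lack the intercalation that makes this reaction fast.

1. Test the producer cells on coverslips with up to 50 µM VdU at 16 to 20 hours after infection. Check infectious yield against untreated cultures.
2. Fix for 15 minutes with 3% paraformaldehyde, quench for 10 with 25 mM ammonium chloride, and permeabilize for 5 with 0.5% Triton X-100.
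3. Immunostain viral DNA-binding protein in red, then apply fresh AO-6MT (50 µM in PBS, 4 hours, 37°C). Proceed if the two signals coincide and probe intensity exceeds that in infected cells lacking VdU.
4. Label the new batch with 50 µM VdU from hour 4 through harvest, since packaging favors DNA made late.
5. Attach purified particles to polylysine coverslips, fix, quench, immunostain hexon in red, and apply AO-6MT as above. No heat opening is needed.
6. Divide click-positive hexon spots by all hexon spots, taking the cutoff from unlabeled particles stained identically.
7. Repeat the storage experiment with this batch, using fixed time points and accounting for any GFP in the probe channel.

**Calculation.** Divide nuclear genome spots by all cell-associated genome spots. For absolute counts, divide spot numbers by the labeled fraction. Both estimates assume that labeled genomes behave typically and are equally detectable inside and outside capsids.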